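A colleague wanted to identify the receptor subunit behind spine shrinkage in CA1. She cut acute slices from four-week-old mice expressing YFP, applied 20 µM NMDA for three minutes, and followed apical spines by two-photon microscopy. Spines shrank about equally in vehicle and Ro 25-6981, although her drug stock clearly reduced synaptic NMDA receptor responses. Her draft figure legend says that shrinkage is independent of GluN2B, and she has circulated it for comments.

The legend goes beyond the evidence. This shrinkage depends on agonist binding to GluN2B and needs no ion flow, so the allosteric inhibitor Ro 25-6981 can halve the current and still spare it.

She should repeat the experiment with 2 µM conantokin-G, which competes at the GluN2B glutamate site, starting 40 minutes before recording and continuing throughout. She should then compare volume loss against vehicle 50–60 minutes after NMDA, counting animals as replicates. If GluN2B is required, most shrinkage should disappear. The peptide's selectivity is incompletely characterized, so GluN2B deletion would strengthen that conclusion.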